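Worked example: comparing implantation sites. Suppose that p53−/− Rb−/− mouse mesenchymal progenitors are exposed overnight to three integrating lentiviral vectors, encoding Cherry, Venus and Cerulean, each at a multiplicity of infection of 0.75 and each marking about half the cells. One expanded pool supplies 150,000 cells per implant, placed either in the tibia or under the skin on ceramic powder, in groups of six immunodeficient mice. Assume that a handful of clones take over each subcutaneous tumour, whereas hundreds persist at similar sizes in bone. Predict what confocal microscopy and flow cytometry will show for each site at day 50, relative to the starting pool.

I start with what the instruments see, which is the amount of each fluorescent protein in a cell. With three independent vectors each marking half the cells, I get eight combinations at about 12.5% each: three single colours, three doubles, one triple and one unmarked. Copy number and integration site add heritable brightness differences, so a large clone appears as a tight cluster within the pool's broad clouds.

Could fading or label burden imitate selection? Integrated vectors are copied at division and the proteins are continually made, so growth doesn't dilute them away. Silencing or a fitness cost could shift proportions, but would tend to produce dimmer cells or a consistent loss of one colour across mice. To mimic takeover, it would have to eliminate most colour classes, specifically under the skin, and leave different bright survivors in different animals. That is implausible for similar proteins at low copy number in one shared pool. Without takeover, I would still see broad, mixed colours, perhaps somewhat dimmed.

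I also wonder about shared colours and unmarked cells. Hundreds of clones cannot all be resolved, but I don't need that to distinguish hundreds from a handful. Host cells will inflate the negative fraction, and about one winning clone in eight will be unmarked, so I would compare fluorescent cells and check dark regions histologically.

At day 50, I expect subcutaneous tumours to show large patches of a few uniform hues by confocal microscopy. Flow should show a few dominant clusters, with other classes depleted or absent and the winners generally varying between mice. Tibial tumours should show a multicoloured mosaic of much smaller patches, with flow profiles resembling the starting pool. For roughly 300 similar clones, each class would contain about 38, so each of the seven marked classes should stay within a few percentage points of one seventh of the fluorescent cells.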